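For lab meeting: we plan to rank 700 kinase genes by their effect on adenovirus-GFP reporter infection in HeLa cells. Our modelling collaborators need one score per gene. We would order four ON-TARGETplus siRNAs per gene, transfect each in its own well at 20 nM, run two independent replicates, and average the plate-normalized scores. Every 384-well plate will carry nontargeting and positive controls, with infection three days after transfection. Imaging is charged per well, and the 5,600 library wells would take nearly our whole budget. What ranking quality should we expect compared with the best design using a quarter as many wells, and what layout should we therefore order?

The proposed design uses eight wells per gene. A quarter of that allows two, spent either on two individual siRNAs measured once or on a pool of all four measured twice.

Each score contains the true gene effect, sequence-specific off-target effects and measurement noise. Seed-driven off-target effects often rival or exceed the gene effect, and ON-TARGETplus modification reduces them without eliminating them. Replication averages only the noise, whereas using more sequences also averages the off-target effects. Pooling achieves much of that averaging within one well, because each seed is diluted while all four siRNAs act on the same transcript.

For illustration, take variances of 1 for gene effects, 2 for off-target effects and 0.5 for well noise. Four separate siRNAs in duplicate leave an error variance of 2/4 + 0.5/8, or 0.56, giving a correlation with the truth of about 0.80. Two separate siRNAs measured once leave 1.25, giving 0.67. Duplicate pools leave 2/4 + 0.5/2, or 0.75, giving 0.76.

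That comparison assumes that off-target effects dilute roughly in proportion to dose, which is only approximate. On the other hand, a pool often silences nearly as well as its best member, whereas averaging separate wells lets weak siRNAs dilute the true signal. Very noisy wells would favour the larger design, but imaging many cells per well with plate normalization should keep noise moderate. Pools also conceal disagreement between sequences, but the requested single averaged score would not use that information.

Duplicate pools should therefore rank the genes about as well as the full design, with both imperfect and only a modest risk of losing useful accuracy, though experimental results on whether pools do this well differ between labs. The order should be 700 four-siRNA pools, used at 20 nM total in two independent runs with the planned controls, for 1,400 library wells. Any leading hit should be confirmed with independent reagents before it supports a gene-specific claim.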